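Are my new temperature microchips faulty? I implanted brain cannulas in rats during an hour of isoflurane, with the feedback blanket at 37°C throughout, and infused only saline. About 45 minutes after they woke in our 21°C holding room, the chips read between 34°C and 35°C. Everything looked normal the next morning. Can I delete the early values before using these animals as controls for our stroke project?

Deleting them would probably erase real hypothermia. Thermoregulation stays impaired after isoflurane clears, so even saline-treated rats can reach about 34.5°C at that time in a 21°C room. Keep the values and spot-check the chips against a calibrated rectal probe. Next time, set cages half over 37°C mats for about six hours, log core temperature every five minutes, and continue through 24 hours. Check your stroke animals too, because their early course is less certain and fever may never appear. Occluded hypertensive rats can stay around 37–38°C even with warming.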